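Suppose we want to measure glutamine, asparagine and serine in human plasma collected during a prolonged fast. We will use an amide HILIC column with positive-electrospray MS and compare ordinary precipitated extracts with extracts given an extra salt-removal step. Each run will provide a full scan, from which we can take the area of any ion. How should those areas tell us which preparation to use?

A hasty comparison would see larger sodium adducts and declare that desalting had failed. To find a better test, write an adduct's area roughly as

area ∝ analyte delivered × fraction forming the adduct × ionization efficiency.

Removing sodium should lower the second factor. However, the sodium band suppresses ionization, at worst almost completely, so removing it raises the third. The product can therefore move either way, and it cannot serve as a sodium gauge.

Here the direction is known. Cation-exchange cleanup lowers the sodium cluster peak more than tenfold, while [M+2Na−H]⁺ areas grow for most amino acids eluting after sodium. The efficiency gain probably wins, although easier redissolution of a less salty residue may also raise the first factor.

We therefore need two separate readings. For sodium removal, compare the sodium formate cluster at m/z 226.95 between preparations. For benefit, divide cleaned area by uncleaned area for each target's [M+H]⁺, and again for its [M+2Na−H]⁺. Avoid adduct-to-protonated ratios, which hide gains shared by both ions. When the cluster falls and the three targets gain signal, use the cleanup for the fasting samples, larger adducts included.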